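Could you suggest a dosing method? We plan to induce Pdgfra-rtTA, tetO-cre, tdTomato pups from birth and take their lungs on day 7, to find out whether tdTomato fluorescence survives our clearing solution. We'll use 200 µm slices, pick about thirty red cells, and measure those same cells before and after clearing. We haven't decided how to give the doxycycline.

Inducing a whole population at once raises the question of how many members will be missed. That matters when the answer depends on counting the marked cells or interpreting the unmarked ones. In newborns, feeding only the dam reportedly leaves many cells unlabelled, probably because milk carries little drug, and a lineage then looks too small. For that kind of work, one injects the pups.

You, however, are comparing each red cell with itself. Missed cells enter neither measurement, and once recombination has occurred, reporter expression no longer depends on doxycycline. Sparse labelling may well happen, but it can't change how much fluorescence survives.

Simply put the dam on 625 mg/kg doxycycline chow from birth to day 7. Choose your thirty cells, record their positions, and image them twice with identical settings.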